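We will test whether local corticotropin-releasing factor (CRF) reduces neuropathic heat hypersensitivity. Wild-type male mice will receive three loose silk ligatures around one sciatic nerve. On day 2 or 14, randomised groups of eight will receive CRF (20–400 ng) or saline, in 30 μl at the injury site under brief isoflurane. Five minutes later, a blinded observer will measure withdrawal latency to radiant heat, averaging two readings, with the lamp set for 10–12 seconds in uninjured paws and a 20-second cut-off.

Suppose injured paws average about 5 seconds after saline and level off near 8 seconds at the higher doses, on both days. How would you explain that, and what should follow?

I first wonder about residual isoflurane, since it could slow withdrawal at five minutes. But brief anaesthesia clears quickly, and saline animals share both it and the injection. Their 5-second latency shows that hypersensitivity remains evident, and anaesthesia alone would not produce a CRF dose response.

Could five minutes be too early? CRF is placed directly at the injury, where it can release stored opioid peptides from accumulated leukocytes within minutes. If delivery were limiting, I would expect higher doses to keep helping. A later peak remains possible, but it would not undo the observed effect. The plateau is also far below the cut-off, so the instrument isn't imposing it.

I would read this as real, partial relief at both stages, recovering about 3 of the roughly 6 seconds lost. The likeliest explanation is saturation of local opioid release or action, leaving some sensitisation untouched. Next I would take the lowest plateau dose and test it with a local CRF receptor antagonist and with naloxone methiodide, give the same dose at a distant site to confirm local action, and run a time course to establish duration. More CRF is unlikely to restore normal latency.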